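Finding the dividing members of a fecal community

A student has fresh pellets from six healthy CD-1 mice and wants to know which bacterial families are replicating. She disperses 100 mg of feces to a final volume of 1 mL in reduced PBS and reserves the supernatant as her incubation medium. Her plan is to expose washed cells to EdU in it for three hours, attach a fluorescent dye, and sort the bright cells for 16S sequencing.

The telling detail is that her only medium is tenfold-diluted supernatant. Although it seems gutlike, it gives essentially no labeling in three hours, probably because it cannot support replication. She should mix it 1:1 with reduced, hemin-supplemented brain heart infusion broth, then incubate anaerobically at 37°C with 20 µM EdU. Labeling should approach that in pure broth. The supporting evidence is slim, so she should check against pure-broth and clicked no-EdU controls before sorting. The families she recovers will show replication potential in this mixture, which may differ from replication in the gut.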